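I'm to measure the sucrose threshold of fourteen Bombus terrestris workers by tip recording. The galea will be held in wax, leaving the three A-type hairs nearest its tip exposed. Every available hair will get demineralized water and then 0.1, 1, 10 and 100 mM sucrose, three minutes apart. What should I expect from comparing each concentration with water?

Everything rests on one control, and if that produces the response itself, I'll underestimate the effect. Psychologists run into this when the nature video shown to their control group brings on the very detachment under study.

Here it would take hairs that fire substantially to water. Hairs 4–6 do, and because their water spikes pass for sugar spikes and dwindle as solute is added, no simple subtraction repairs the count. But those hairs will be under wax. "Every available hair" means 1–3, exactly the quieter ones suited to threshold work.

So I'll record them all and compare with water as planned, nesting hair within bee and correcting for multiple comparisons. With steps this coarse, I expect the first significant rise at about 10 mM.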